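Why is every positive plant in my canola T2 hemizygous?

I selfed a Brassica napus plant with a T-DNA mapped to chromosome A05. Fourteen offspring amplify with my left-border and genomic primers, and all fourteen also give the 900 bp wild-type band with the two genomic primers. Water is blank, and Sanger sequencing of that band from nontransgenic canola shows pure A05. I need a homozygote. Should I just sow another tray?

Best answer: First send off the 900 bp band from those fourteen plants. Missing a homozygote by chance has a probability of (2/3)^14, around 0.3%, so you may well have some already.

Your Sanger read shows what the primers prefer when intact A05 is available. In a homozygote, both A05 alleles are too long to amplify, and the C-genome counterpart can fill in at the same position on the gel.

Line up the new reads with A05, its related copies, and the genomic end of your border amplicon. Plants reading as A05 are likely true hemizygotes. Those consistently showing another copy's bases are probably homozygous. For confirmation, make primers with more 3' mismatches to that copy. The band should vanish from those plants and persist in their hemizygous siblings.

Should all fourteen read as A05, turn your suspicion to the insertion and try amplifying its right junction. Failure could hint at a deletion or rearrangement, although the evidence for that link is thin. I would switch events before sowing more.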